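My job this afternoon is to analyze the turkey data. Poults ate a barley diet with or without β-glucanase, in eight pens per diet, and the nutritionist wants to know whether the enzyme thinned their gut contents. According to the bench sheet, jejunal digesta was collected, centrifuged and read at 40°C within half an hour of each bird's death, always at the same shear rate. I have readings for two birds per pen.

Before trusting these numbers, I should consider whether handling could have hidden any thickening. That can happen when digesta containing β-glucan has been frozen and thawed, probably because the polymer clumps and stays out of solution. For such material, I would measure portions with and without 10 minutes at 80°C, in every diet group.

These samples went from bird to instrument within half an hour, so they were never frozen. There is no storage loss to recover, and fresh, unheated readings are the best match for a question about conditions in the gut. Heating could shift the background viscosity and make the values less representative.

I'll use the measurements as recorded. Diet was assigned by pen, so I'll average the log viscosities within each pen, compare the diets and report the back-transformed ratio with its confidence interval. If the difference is small, I'll report it as small. My methods paragraph will give the timing, temperature and shear rate, and note that supernatant readings leave out any contribution from insoluble particles.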